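When two things raise a score, a group rich in one gets credited with the other.

Disease genes look unusually connected in protein networks when compared with random genes. However, they concentrate in biological functions that have unusual connections anyway. Controls matched for function usually narrow the gap.

Psychologists score exploration as choosing the poorer of two options. After the rewards swap, the poorer option is usually the old favourite, so a creature of habit looks adventurous. Habit needs its own term in the model.

**Exercise**

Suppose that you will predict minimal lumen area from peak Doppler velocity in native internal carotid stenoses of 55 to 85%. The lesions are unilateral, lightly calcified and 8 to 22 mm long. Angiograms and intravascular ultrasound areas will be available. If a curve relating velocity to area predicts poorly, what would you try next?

**Solution**

The curve assigns all variation in velocity to one property, so any other contributor becomes error. Velocity corresponds to connectedness or the exploration score, and length to function or habit. The analogies cannot give the direction, and viscous resistance suggests the wrong one. From about 7 mm, longer lesions can produce higher velocities at a given area, so the curve would underestimate their lumens.

The mechanism is unknown and results vary between laboratories, so first plot your errors against length. Measure total length L on the angiogram, in diastole, where it appears longest. Then fit velocity against L divided by area A. A starting relation is velocity = 0.31 × L/A + 2.02, using m/s, mm and mm². Refit it, and keep it if held-out errors shrink and stop trending with length.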